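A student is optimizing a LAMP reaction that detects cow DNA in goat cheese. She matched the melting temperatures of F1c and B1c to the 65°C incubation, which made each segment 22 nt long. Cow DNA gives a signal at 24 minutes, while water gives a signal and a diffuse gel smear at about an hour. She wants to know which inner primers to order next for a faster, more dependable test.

1. Once incorporated, F1c and B1c fold onto complements within their own strands.

2. Tethered partners meet readily, so two-strand melting calculations probably overstate the length required.

3. Surplus bases may encourage misfolding and primer interactions, causing delay and background.

4. She should therefore trim both segments together at their 5′ ends, preserving the priming ends, to about 17, 15-16, 14 and 12 nt (Tm roughly 57-40°C).

5. This reasoning cannot predict the best length. She must test every pair with replicate positives and blanks for 90 minutes, ranking by cleanliness and then speed.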